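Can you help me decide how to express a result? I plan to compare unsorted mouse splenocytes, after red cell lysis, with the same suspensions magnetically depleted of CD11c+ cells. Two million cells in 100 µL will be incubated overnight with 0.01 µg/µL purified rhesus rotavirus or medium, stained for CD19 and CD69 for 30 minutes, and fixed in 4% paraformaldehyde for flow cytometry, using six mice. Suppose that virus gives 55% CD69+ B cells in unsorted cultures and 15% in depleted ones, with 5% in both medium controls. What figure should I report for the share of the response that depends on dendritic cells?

The virus-induced response is the increase over the medium control. That is 55 − 5 = 50 percentage points in unsorted cultures and 15 − 5 = 10 points after depletion, so depletion removes 40 of the 50 points.

If attributing that loss to dendritic cells proved wrong despite normal controls, the likeliest hidden step would be the separation itself. Medium controls show that handling did not activate the B cells, but cannot show that they remained responsive. To explain the result, however, the procedure would have to abolish about four-fifths of their response. The B cells are overwhelmingly the unlabelled fraction of a brief, gentle separation, and such cells ordinarily upregulate CD69 readily. Damage on that scale is unlikely if viability is comparable. A mock separation and a direct stimulus such as anti-IgM would confirm this. Removing a few percent of splenocytes also barely changes the amount of virus per B cell.

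The other issue is how closely CD11c depletion corresponds to dendritic cell removal. Some macrophages, NK cells and B cells express CD11c, while plasmacytoid dendritic cells express less and may partly escape. CD11c+ B cells are far too few in ordinary mice to account for a 40-point fall, and dendritic cells are the most plausible source of the lost stimulation. Surviving dendritic cells could sustain some of the remaining response, so that remainder is not proven to be independent of them.

The figure to report is 80%, calculated as (50 − 10)/50 and described as the share of the virus-induced B-cell CD69 response lost on depletion of CD11c+ cells. It should be calculated for each mouse and summarised across the six, alongside the raw percentages and depletion efficiency. It is a reasonable estimate of dendritic cell dependence under these conditions, and restoration by purified dendritic cells would secure that attribution.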